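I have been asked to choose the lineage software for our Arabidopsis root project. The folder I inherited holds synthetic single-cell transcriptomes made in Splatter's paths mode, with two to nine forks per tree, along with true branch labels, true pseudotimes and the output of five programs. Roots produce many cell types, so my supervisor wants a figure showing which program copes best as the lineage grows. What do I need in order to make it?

These counts arise by applying random expression changes from one waypoint to the next and placing cells along the way. Nothing makes a new segment head away from those already laid down. With more forks, more tips and junctions end up beside unrelated segments once dimensions are reduced, and programs bridge the gaps. Some are much more prone to this than others. A simple plot of score against forks would therefore mix lineage complexity with defects in my test data.

First I'll colour each embedding by true branch and look for folding. I'll also count nearest-neighbour links between branches with no common branchpoint and divide by all links. That short-circuit rate hasn't been validated, so it should agree with what I see.

I'll calculate it on normalized expression and on every embedding. If it is high throughout, I'll blame the simulation, and if it is high in just one embedding, I'll blame that embedding. Two or three dimensions may be too few, so I'll keep more for larger trees and vary the number.

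Then comes the decision that matters most. I'll plot the rate against fork count, and accuracy against the rate within each count. Only sizes where short-circuits are rare go into the main figure. The rest get their own panel.

I'll generate a second set in PROSSTT and screen it identically, keeping cells per branch constant across sizes.

Branch calls get normalized mutual information, which punishes both splitting and merging. Ordering gets gamma = (C − D)/(C + D), where C and D count concordant and discordant cell pairs. I'll use only the longest true trajectory, since parallel branches have no shared order.

I'll recommend a program only if its lead survives on clean trees from both simulators. Winning only on folded trees would matter if our root lineages overlap similarly.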